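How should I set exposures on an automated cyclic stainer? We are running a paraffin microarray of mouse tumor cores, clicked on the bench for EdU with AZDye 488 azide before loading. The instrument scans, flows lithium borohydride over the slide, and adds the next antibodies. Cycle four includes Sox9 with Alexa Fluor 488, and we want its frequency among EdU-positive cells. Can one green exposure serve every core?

Change the panel before choosing exposures. Clicked AZDye 488 stays bright through repeated borohydride treatments that clear green antibodies, so your EdU nuclei will probably look Sox9-positive regardless of expression. Automation does not alter that. Move Sox9 and all other post-click markers to well-separated channels. Alternatively, on a fresh slide, image Sox9, bleach, verify that it has vanished, and click afterward, since earlier borohydride does not hinder the reaction. The evidence is qualitative, so check your own carryover by scanning green after a bleach, before any new antibody arrives.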